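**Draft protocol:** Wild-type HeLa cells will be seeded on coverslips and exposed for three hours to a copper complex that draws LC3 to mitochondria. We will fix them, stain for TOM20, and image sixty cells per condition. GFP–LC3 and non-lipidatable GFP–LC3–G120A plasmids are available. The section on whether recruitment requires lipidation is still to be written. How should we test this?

**Comments:** Simply transfecting these cells would put the mutant alongside a fully functional version of itself. When a limited resource goes preferentially to one candidate, the other's failure says little about its quality. Software that grades assembled transcripts shows the pattern, giving an accurate sequence its lowest mark when a longer one absorbs the supporting reads.

Your cells' own lipidated LC3 might similarly monopolise mitochondrial sites, and you would overlook a route that works without lipidation. That mechanism is untested, as is your compound. Still, G120A can be diffuse in wild-type HeLa and punctate in ATG5 knockouts given the same stimulus, so write the section around cells that cannot lipidate any LC3:

1. Obtain ATG5 knockouts and their parental line. Check that the knockouts lack LC3-II, even after chloroquine.
2. Introduce each reporter separately into each line.
3. Apply vehicle, copper complex or two hours of starvation, making twelve groups. Starvation should induce puncta only with normal GFP–LC3 in parental cells.
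4. Count TOM20-associated puncta and subtract each combination's vehicle value, because knockouts accumulate LC3-binding p62 aggregates.
5. If both reporters respond in knockouts, report lipidation as dispensable, even if parental G120A stays diffuse.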